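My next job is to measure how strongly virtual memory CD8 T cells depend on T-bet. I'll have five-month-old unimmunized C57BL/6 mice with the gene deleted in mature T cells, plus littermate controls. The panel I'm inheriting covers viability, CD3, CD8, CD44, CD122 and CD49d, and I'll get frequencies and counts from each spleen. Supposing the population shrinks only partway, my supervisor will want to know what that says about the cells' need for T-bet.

Calling that a modest dependence shared by all the cells would misread it. Deleting T-bet in mature T cells detectably reduces only the Ly49− part of this gate. The Ly49+ cells left behind prop up the total and make the loss look milder than it is in the affected fraction.

So I need anti-Ly49C/F/I/H, clone 14B11, on an unused detector. Within live singlet CD8 T cells, I'll take the CD44hi CD122hi CD49dlo population and find its Ly49+ proportion, f, mouse by mouse. Multiplying the gate frequency by (1 − f) gives me the Ly49− frequency, and the spleen counts will give absolute numbers. A fixed aliquot will let me confirm that Helios is enriched among the positive cells.

Other labs' findings are mixed, so I want to see the size of the distortion in our animals. I'll start with a few of each genotype and calculate the knockout-to-control ratio with the Ly49+ cells in and then out. If the ratios are close, I'll keep the simple gate. If they differ materially, every mouse in the main experiment gets three reported values: Ly49−, Ly49+ and total.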